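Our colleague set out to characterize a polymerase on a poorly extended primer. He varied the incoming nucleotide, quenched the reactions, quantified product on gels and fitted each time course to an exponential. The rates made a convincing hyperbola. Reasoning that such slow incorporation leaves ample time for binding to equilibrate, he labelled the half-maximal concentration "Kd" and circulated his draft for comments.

The rate measurements are sound, but they support only the label Km. His argument assumes that nucleotide does nothing beyond filling the active site. If another molecule binds weakly and promotes catalysis, the curve can still look hyperbolic while its midpoint overshoots the net Kd by severalfold to an order of magnitude. This explanation rests on modelling one polymerase with one mismatch, so he should check for a gap in his own system.

To claim an affinity, he needs a closure-sensitive fluorophore that leaves activity and fidelity intact. He should titrate nucleotide into enzyme with excess dideoxy-blocked DNA, beginning well under his midpoint and correcting for dilution and inner-filter effects. Stopped-flow binding and trap measurements of release should confirm the resulting Kd.

He should then repeat the stopped-flow work with extendable primer to expose dideoxy artifacts, and fit it globally with matching quench data. A persistent discrepancy warrants testing nucleotide activation, since additional equilibrated conformations cannot produce it. The revised draft should list ground-state Kd, net Kd and the rate midpoint separately, each with its primer.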